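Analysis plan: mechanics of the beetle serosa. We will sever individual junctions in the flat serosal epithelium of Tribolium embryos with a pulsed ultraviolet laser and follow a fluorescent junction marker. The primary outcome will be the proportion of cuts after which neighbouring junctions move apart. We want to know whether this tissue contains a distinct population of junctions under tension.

Each cut will be classified by nuclear damage before its movement is interpreted. In the elongated Drosophila amnioserosa, junctions usually move toward a cut, and occasional outward movement accompanies cutting the underlying nucleus, an association drawn from observation without a controlled comparison. Whether it extends to the serosa is unsettled, so we will treat it as a possibility to check. Junction images alone cannot do this, because a laser can damage material beneath its focus.

We will co-label nuclei, acquire z-stacks at 0.3 µm steps and record whether each cut strikes a nucleus. Direction will be scored from projections 0.8 s before and 4.8 s after cutting, as a starting interval. Uncut serosa will measure drift, and fly germband cuts will supply a reference for true recoil.

If nuclear hits account for the outward cases, those cases will cluster among the hits. Outward movement with nuclei intact cannot be attributed to hits and will be retained. We will calculate the primary outcome as outward responses exceeding drift among nucleus-sparing cuts, divided by all nucleus-sparing cuts, and tabulate hits separately.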